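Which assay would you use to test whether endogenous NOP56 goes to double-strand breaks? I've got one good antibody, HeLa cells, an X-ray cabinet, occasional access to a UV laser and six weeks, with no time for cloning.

I'd use laser microirradiation followed by NOP56 and γH2AX immunofluorescence. Stripes concentrate enough damage to reveal proteins that never form visible X-ray foci.

1. Validate the antibody by siRNA and optimise extraction before booking the laser. Nucleolar signal will be your main obstacle, so compare direct fixation with two 3 minute extractions in CSK buffer containing 0.7% Triton X-100, with and without 0.3 mg/mL RNase A. Also pilot 40 nM actinomycin D for one hour, which inhibits polymerase I and releases some nucleolar proteins, though NOP56 may stay in nucleolar caps. If it disperses, pretreat before irradiation, with drug-only and drug-free controls. Keep the dose low, since inhibiting polymerase II can impair recruitment.
2. Grow cells on gridded glass dishes with 10 µM BrdU for 24 hours. Stripe away from nucleoli at the lowest power giving crisp γH2AX tracks.
3. Collect at 5, 15 and 60 minutes, fixing in 2% paraformaldehyde for 15 minutes. Keep both extraction conditions, since RNase could also remove RNA-dependent recruitment.
4. Measure stripe intensity against adjacent nucleoplasm in about 30 cells per condition, across three experiments.

Between laser sessions, run a NOP56/γH2AX proximity ligation assay 15 and 60 minutes after 5 to 10 Gy, since UV lasers also produce other lesions. Include unirradiated, single-antibody and knockdown controls, plus an unrelated nuclear protein, because extra γH2AX alone can raise the signal. This becomes your main assay if laser access falls through.

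Allow one week for setup, three for experiments and two for repeats, and order the ligation reagents now, checking that your primaries come from different species.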